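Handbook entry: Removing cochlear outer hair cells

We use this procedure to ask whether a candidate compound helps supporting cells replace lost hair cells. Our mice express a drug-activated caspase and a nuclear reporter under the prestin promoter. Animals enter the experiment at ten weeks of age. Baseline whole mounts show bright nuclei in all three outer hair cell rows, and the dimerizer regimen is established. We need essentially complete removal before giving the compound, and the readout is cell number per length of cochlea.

Promoter-driven ablation can leave a misleading remnant in tissue that is still undergoing developmental proliferation. Immature cells probably turn on the transgene after the drug has gone, and their expansion can be mistaken for replacement from progenitors. In such tissue, treatment should wait until proliferation falls. Mouse cochlear hair cells, however, are born before birth and mature in the first few postnatal weeks. At ten weeks, no immature cohort is waiting to express prestin, so use the standard schedule without an age series.

1. Assign littermates at random to vehicle, ablation alone, or ablation followed by compound. Matching ages keeps any age-related hair cell loss comparable between groups.

2. Give the established dimerizer regimen under the approved animal protocol on any convenient date. The target population is already complete, so a delay would not improve removal.

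3. Allow the usual clearance interval, then collect cochleae from a subset of animals. Dying cells can persist after dosing ends and would inflate an immediate count.

4. Count intact reporter-positive nuclei in the apical, middle and basal turns, and confirm their identity with myosin VIIa staining. Fluorescent fragments can resemble survivors, and loss may vary along the cochlea.

5. Divide the treated count per unit length by the vehicle count for the same region. This gives the remaining fraction. If it is appreciable, check drug delivery and transgene expression, as for any incomplete ablation.

6. Once removal is confirmed, give the compound and collect all groups at the planned endpoint. Compare against ablation alone, since that group shows how many cells would be present without the compound.

7. If extra hair cells appear, test their origin with a permanent supporting cell lineage label. Counts establish that cells are present but cannot show where they came from.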